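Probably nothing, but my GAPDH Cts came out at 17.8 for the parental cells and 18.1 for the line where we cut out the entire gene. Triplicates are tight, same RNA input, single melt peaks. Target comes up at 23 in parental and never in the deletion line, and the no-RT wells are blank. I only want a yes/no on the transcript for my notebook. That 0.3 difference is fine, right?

Yes, that's fine. A 0.3 cycle difference is about 1.2-fold, which is ordinary variation between RNA preps and RT reactions, and it can't explain a target going from Ct 23 to nothing. GAPDH shows that the deletion line's cDNA amplifies well, and your other controls are clean.

For your notebook, you could write: "Target transcript detected in parental cells (Ct 23) and not detected in the deletion line. GAPDH Cts 17.8 and 18.1, respectively; single melt peaks; no-RT controls negative."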